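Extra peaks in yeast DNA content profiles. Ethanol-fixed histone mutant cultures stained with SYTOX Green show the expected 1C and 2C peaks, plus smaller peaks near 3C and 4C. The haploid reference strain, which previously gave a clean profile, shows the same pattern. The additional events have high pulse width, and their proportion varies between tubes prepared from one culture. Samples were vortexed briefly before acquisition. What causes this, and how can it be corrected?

The extra peaks are almost certainly cells stuck together. A 1C cell attached to a 2C cell reads as 3C, and two 2C cells read as 4C. High pulse width, variation between tubes and the affected reference all point to aggregation, and vortexing is rarely enough to separate fixed yeast.

- Sonicate each stained sample shortly before acquisition. With a microtip, start at low power for 5–10 seconds in short pulses, avoiding foam. A bath can work but usually takes a few minutes.
- Set the dose by splitting one reference sample and comparing 0, 5, 10 and 20 seconds. Use the shortest treatment that removes the 3C peak without increasing debris, and confirm separation under the microscope.
- Dilute to about a million cells per ml and run at low flow to limit coincident events.
- Gate single cells on SYTOX area against width, taking care to retain budded 2C cells. Gating alone can bias the cell cycle proportions when clumping is heavy.

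For future preparations, resuspend the pellet completely in water, then add ethanol to 70% slowly while vortexing.

If the reference becomes clean but a mutant keeps its extra peaks, examine that sample microscopically. Chains suggest a cell separation defect, while large single cells with 4C content suggest a real increase in ploidy.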